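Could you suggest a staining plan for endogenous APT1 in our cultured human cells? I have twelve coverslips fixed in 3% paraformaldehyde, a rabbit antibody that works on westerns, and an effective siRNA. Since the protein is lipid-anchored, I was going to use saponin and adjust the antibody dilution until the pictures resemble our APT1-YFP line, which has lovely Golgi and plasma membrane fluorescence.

Your benchmark carries YFP, a tag about as large as APT1 that apparently drives that distribution. The endogenous protein is mostly mitochondrial, and mild detergents may miss it altogether.

Use denaturing retrieval in place of saponin. Give quenched coverslips 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA at pH 9.0, then 5 minutes at 95°C in that solution. Let them cool, remove the SDS with three PBS washes, and block before adding antibodies.

Labs have had uneven success, so run Triton alongside and see which signal your siRNA abolishes.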